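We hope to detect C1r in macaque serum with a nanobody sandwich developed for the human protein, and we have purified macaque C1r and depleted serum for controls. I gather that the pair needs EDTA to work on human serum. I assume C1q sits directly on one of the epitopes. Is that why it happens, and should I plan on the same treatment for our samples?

Human serum does require EDTA, although each nanobody binds purified C1r/C1s in calcium. Concealment within assembled C1 is the strongest hypothesis, but rescue by EDTA doesn't place C1q on an epitope, and would also fit removal of another calcium- or magnesium-dependent interference.

Macaque serum needs its own comparison. Test it at 1:100 beside depleted serum and non-saturating macaque C1r, all in duplicate, with and without 5 mM EDTA. Whatever the mechanism, use EDTA if serum gains signal, the depleted control stays near blank and purified C1r still registers. If not, drop it.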